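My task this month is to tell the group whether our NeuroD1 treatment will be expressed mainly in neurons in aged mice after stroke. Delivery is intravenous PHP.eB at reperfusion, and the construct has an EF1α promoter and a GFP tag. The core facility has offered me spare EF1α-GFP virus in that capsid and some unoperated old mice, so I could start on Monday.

That offer leaves out both things that could change my answer. Stroke can push a reporter's endothelial share from a few percent to about half, while NeuroD1 can bring it near zero. Even if the healthy mice matched, it would be luck. I need aged stroke mice receiving our actual construct at the planned dose, route and time, with the spare virus going to injured and healthy controls. Those rough figures have thin support and may differ with age, so I'll count GFP against cell-type markers on days 3 and 7 and at endpoint.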